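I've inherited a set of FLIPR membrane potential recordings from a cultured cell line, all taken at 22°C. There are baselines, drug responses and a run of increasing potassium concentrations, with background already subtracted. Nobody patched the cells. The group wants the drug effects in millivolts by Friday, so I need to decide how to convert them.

Potassium depolarises cells, dye enters, and fluorescence climbs. If potassium dominates, a Nernst fit can get within roughly 10% of clamp, but even HEK cells don't guarantee that.

I'll regress ln(F/F0) on ln(K/baseline K) above 10 mM, intercept free. The slope gives the apparent charge magnitude, |z|, and ΔV = (25.4 mV/|z|) × ln(F/F0).

I want about 0.7, though that benchmark is thinly tested. Reaching 1 suggests underestimated changes, as Goldman-Hodgkin-Katz with borrowed permeabilities can produce. Well under 0.6, I could be overestimating twofold or more and need electrical verification first.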